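Dear colleague,

Whatever you nail down wrongly in a model, its movable parts will shift to disguise. Plant virologists meet this when counting founding genomes from cells that show two reporter colours. If they assume equal colour shares and the shares are unequal, the missing double-coloured cells are misread as fewer founders.

Brain imagers meet it when they divide resting scans into too few networks. Connections grow denser and vary more between people, probably because unrelated signals have been squeezed together. In both fields, the restriction itself needs testing.

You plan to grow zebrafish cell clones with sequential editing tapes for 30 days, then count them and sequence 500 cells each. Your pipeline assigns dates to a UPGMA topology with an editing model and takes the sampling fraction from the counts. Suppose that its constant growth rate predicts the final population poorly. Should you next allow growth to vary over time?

That would loosen the estimate while leaving its premises untouched, giving their errors more room to hide. Your sampling fraction is like the colour share, and your topology like the prescribed networks. Re-dating a fixed UPGMA topology can more than double inferred growth, probably because wrongly placed cells push divisions early. In fish cells that remains a suspicion, but a flexible curve could match your count through a fictitious early spurt.

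First infer topology and times jointly, or, if you cannot afford that, scale every UPGMA branch by 30 over the root height. Estimate the sampling fraction too, because the counted value can bias growth. If these constraints were responsible, the new net rate, r, should bring exp(30r) nearer your count and ln(2)/r nearer the known doubling time.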